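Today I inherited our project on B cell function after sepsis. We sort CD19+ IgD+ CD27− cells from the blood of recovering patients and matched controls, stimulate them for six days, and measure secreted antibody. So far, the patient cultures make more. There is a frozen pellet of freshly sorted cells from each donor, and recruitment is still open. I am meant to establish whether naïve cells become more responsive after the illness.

Memory cells secrete antibody readily after stimulation, so a few extra in the patient wells could explain everything. Rerunning the sorted cells with our panel won't tell me, since whatever fooled the gate once will fool it twice.

How dirty might it be? Computational CITE-seq gates can hold roughly a third memory cells, yet healthy fluorescence sorts look mostly clean. The evidence is sparse and the disagreement unexplained, so I need our own numbers.

The pellets come first. I'll sequence receptors from every donor, record isotypes and count mutations per sequence. Heavily mutated IgM suggests unswitched memory, but a mutation or two proves little. Then I'll compare the memory-like share between groups. If it differs, I'll see whether the secretion effect survives adjustment for it before calling anything intrinsic.

Only if contamination shows up will I pilot keeping CD20-low/mid, CD24-low/mid, CD21-mid cells, checking yields in both groups. Those gates discard many cells and have only been tried computationally. They don't remove the disease association either, so I would keep sequencing.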